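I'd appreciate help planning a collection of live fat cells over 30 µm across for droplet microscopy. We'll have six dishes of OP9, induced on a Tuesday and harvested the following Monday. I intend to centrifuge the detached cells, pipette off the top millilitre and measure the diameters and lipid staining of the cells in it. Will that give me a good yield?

A quick look at that top millilitre could convince you that differentiation had failed while your adipocytes sat at the bottom. After six days, OP9 cells of all stages pellet, including many above 35 µm. Expect no floating layer, even if you wait.

This is a qualitative observation, so confirm it on a small sample. Search the surface, supernatant and pellet for nucleated cells rich in lipid, and compare their numbers and sizes with well-mixed, unspun cells.

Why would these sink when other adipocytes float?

The reason is unknown. Tissue adipocytes float, as do those from several other cultures. The difference could lie in the cells or in their handling.

For enrichment, prefer deterministic lateral displacement, which steers large cells sideways through micropillars. Roughly speaking, a suitable array loses under a tenth of them, whereas fluorescence sorting through a 100 µm nozzle at 10 psi loses about half. Keep the pellet, run it through an array calibrated for your desired size, and reconcentrate the output with a gentle spin.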